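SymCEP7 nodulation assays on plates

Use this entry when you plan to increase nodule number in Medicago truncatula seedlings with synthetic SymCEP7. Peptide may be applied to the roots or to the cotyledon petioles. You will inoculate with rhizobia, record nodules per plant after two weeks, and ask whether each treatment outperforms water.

A quick assay using 1 µM everywhere would wrongly suggest that shoot treatment can only inhibit nodulation.

1. Dilute to between 10 pM and 10 nM for petioles, because this range adds nodules, whereas 100 nM has no detectable effect and 1 µM reduces them.
2. Keep 1 µM for roots, which show no gain at 10 nM or less.
3. Begin roots about 48 hours before inoculation and petioles by inoculation. Limited evidence indicates that shoots dosed a day late miss the boost.
4. Compare each route with its own water control, so that handling is matched.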